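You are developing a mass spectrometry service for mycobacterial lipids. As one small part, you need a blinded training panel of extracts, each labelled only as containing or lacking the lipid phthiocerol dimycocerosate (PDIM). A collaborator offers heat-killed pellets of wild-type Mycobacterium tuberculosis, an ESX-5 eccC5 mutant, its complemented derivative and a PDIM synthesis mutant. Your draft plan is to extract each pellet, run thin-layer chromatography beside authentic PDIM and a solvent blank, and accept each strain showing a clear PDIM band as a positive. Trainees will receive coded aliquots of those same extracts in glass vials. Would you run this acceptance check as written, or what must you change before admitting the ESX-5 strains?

The labels make a narrow claim, namely that a given vial contains or lacks PDIM. The check fails only if a band can appear without the lipid, or if the lipid can be present in material labelled negative.

The obvious worry about the ESX-5 strains is that M. tuberculosis readily loses PDIM production in culture, so the mutant and its complemented derivative may differ from their parent for reasons unrelated to eccC5. That would matter greatly if anyone were attributing a lipid phenotype to the secretion system. Here, each extract is tested directly, and a strain that had lost PDIM would simply fail to qualify as a positive. Sequencing or further complementation would add nothing to the label.

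A more relevant rival is another apolar lipid running at the same position. However, PDIM is abundant and well resolved in standard solvent systems, the authentic standard fixes its position, and the synthesis mutant shows what the same species yields without it. A comigrating background lipid should reveal itself in that lane. Contamination from the solvents is covered by the blank. Mass spectrometry is more sensitive than chromatography on a plate, so a missing band alone would be weak grounds for a negative label, but the plan uses bands to admit positives, and the synthesis mutant provides a negative with an independent genetic basis.

Finally, the tested material could in principle differ from what trainees receive. Yet these are aliquots of the same extracts, with no regrowth in between. PDIM is a stable wax, any effect of heat killing precedes the check, and glass avoids plasticizer contamination. Differences in abundance do not affect a binary label.

Run the acceptance check as written, and admit each ESX-5 strain whose extract shows a clear PDIM band. I am confident that this is adequate for a present-or-absent training panel, and no change is needed.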